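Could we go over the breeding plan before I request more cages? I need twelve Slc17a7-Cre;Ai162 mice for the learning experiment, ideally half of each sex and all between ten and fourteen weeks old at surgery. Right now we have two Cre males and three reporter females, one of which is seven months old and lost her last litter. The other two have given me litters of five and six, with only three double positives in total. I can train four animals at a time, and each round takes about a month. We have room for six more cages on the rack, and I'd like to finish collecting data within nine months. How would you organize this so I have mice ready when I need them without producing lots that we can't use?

I'd breed three cohorts six weeks apart, using both males and four young females. Three double positives from eleven pups fits the 25% expected from two heterozygous parents, so you'll need about 60 to 70 pups to get twelve plus spares.

1. Retire the older female, pair the two proven ones now, and get two more aged eight to twelve weeks. Choose homozygous reporters if available, since they double the yield and halve the surplus.

2. Mate at weeks 0, 6 and 12, with two females per male, removing the males before the births. Four litters should give five or six double positives. The first round may be short if the new females arrive late, but your existing three could fill it if their ages fit.

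3. Genotype at ten to fourteen days so you only need weaning cages for useful animals. Keep four plus a spare per cohort, and offer the rest to colleagues as controls or for surgical practice.

4. Schedule surgery around weeks 15, 21 and 27, when the mice are about twelve weeks old. With two weeks for recovery and a month of training, you'll finish around week 33.

5. Count your usable mice at week 17 or 18, and mate a fourth round only if you're short. Operating on those at ten weeks would just meet your deadline.

Request all six cages. Each cohort needs two, one per sex, and all three will briefly overlap, so retire breeders promptly to free their space. Balance the sexes across the whole study, since insisting on two of each per round wastes mice. If you must house singly after surgery, arrange overflow space now.

If you can't get more females, breed your two continuously and run smaller cohorts, though nine months will be tight. Avoid using double positives as breeders to raise the yield, because germline recombination can leave their offspring expressing the reporter outside the intended cells.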